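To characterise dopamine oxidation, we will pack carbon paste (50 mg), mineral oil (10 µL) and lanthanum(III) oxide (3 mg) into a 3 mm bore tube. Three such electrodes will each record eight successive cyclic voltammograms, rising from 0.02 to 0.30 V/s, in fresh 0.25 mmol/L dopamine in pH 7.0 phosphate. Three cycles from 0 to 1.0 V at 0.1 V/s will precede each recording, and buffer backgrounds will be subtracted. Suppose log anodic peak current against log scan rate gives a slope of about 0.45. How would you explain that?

The scan rates run in ascending order, so any fouling by dopamine oxidation products would depress the fastest scans most and flatten the slope. The discrepancy is small, however. Over this fifteenfold range, an exponent of 0.45 leaves the final current only about 13% below the square-root prediction. Mild fouling or quasi-reversible electron transfer could readily account for that, whereas disguising an adsorption-controlled slope of 1 would require losing nearly 80% of the response. Background subtraction also removes most of the charging current.

The slope indicates predominantly diffusion-controlled oxidation, for which the ideal value is 0.5. Peak current is governed mainly by dopamine reaching the electrode from solution.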